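Counting closely paired sister astrocytes is meant to reveal recent cell division in the mouse cortex. Yet pairs stay common after division has nearly ceased, because older sisters separate slowly and some probably never part. The count exaggerates late proliferation.

Dye labelling of new mitochondrial protein in T cells errs the other way. During the usual warm washout, cells send labelled protein to lysosomes, where its signal disappears, so those with brisk turnover seem to make less. In each case, how long something lasts distorts an estimate of how fast it forms.

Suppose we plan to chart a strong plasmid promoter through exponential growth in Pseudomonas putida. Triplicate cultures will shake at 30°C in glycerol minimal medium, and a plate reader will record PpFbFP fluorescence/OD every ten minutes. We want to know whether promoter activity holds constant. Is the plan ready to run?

This too infers formation from a stock, which shrinks whenever losses outpace supply. The reporter corresponds to the labelled protein, and bacterial proteases to the lysosomes, so the risk is a false shutdown.

In E. coli, strongly expressed PpFbFP and EcFbFP lose fluorescence/OD under a steady promoter in minimal medium, particularly glycerol. The cause is partly degradation and possibly insufficient flavin. For Pseudomonas this is only a suspicion. Chilling samples cannot undo losses during growth, so test the reporter before starting.

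1. Make iLOV the first choice, and build a GFP benchmark with the same promoter, vector and host.
2. Grow both aerobically in the intended medium, alongside nonexpressing cells.
3. Subtract background fluorescence/OD, and compare trends where ln(OD) rises linearly.
4. Assign a trend to the promoter only if GFP shows it too.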